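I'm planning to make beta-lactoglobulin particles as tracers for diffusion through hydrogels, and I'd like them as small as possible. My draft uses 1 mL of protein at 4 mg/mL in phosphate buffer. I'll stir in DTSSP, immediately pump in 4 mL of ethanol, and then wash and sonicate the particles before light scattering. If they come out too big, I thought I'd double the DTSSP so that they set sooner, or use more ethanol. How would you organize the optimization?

Your DTSSP is already in the vial while the particles are forming. In ethanol desolvation, that can make protein particles larger as the dose goes up, so doubling it could take you the wrong way. The trend has not been established for beta-lactoglobulin, so test it before spending protein on ethanol ratios.

Split one stock three ways and desolvate with no DTSSP, a low dose and a high dose, keeping everything else constant. Spin down the DTSSP-free batch at 15,000 × g for 15 minutes and sonicate it into phosphate-buffered saline. Fix it with 5 mM DTSSP for an hour at 4 °C, then quench for 15 minutes with 30 mM Tris-HCl, pH 7.4. Give all three the same wash and final sonication, and record both diameter and recovered protein.

If size is flat or falls with dose, turn to pH or protein concentration. If the unfixed pellet redissolves, try the lowest early dose that preserves it. If the late-fixed batch is smallest and the yield is adequate, make your tracers that way.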